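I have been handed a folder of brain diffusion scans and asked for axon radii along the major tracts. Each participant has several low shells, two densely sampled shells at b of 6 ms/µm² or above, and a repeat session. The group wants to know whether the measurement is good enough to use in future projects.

My first thought is to compare sessions, but any nonaxonal signal would simply repeat too. I need to test the model. The spherical mean (SM) and spherical variance (SV) each give a radius, and one axonal compartment would make them equal.

I'll fit harmonics through order six with a Rician likelihood, taking the normalized order-zero and order-two norms as SM and SV. I'll pool coherent segments to SNR near 100, because noise inflates SV and crossings collapse it.

For the high shells, y is √b·SM or b^(3/2)·SV/(2bD∥ − 3), and r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). I get κ = 7γ²G²δ/(48D₀) from the gyromagnetic ratio, gradient strength and pulse length, with D₀ ≈ 2.5 µm²/ms. The low shells supply the parallel diffusivity D∥.

Then I'll look for paired offsets and ask whether Lin's concordance between estimators approaches that between sessions. If no plausible D∥ removes a gap, I'll label both effective MR radii.

I mustn't treat SV as the clean one. Somas drop out, yet glial processes can raise both radii, generally SM further. Still, disagreement wouldn't prove glia, nor would agreement prove specificity.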